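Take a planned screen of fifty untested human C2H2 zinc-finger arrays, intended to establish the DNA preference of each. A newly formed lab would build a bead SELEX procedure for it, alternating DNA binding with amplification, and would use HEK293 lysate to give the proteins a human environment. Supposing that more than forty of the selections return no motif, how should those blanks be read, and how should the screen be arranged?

A motif appears only when an array can bind specifically and its preparation works in the assay. Let b be the fraction of true binders and y the fraction yielding motifs. Ignoring false motifs, missed binders make up b − y of all arrays, and blanks make up 1 − y. Therefore:

Fraction of blanks that are binders = (b − y)/(1 − y).

For human C2H2 arrays in bead SELEX, y is about 0.5 with wheat germ extract and below 0.2 with HEK293 lysate or E. coli-based translation. Since b cannot be smaller than y, it is at least about 0.5. Even granting lysate 0.2, the formula gives 0.3/0.8, so for typical arrays upward of a third of its blanks are real binders. This holds whether the gap comes from the expression system, as suspected, or from constructs and handling.

Wheat germ blanks can hide binders too, because b may exceed 0.5. Begin the screen with eGFP fusions in wheat germ, accept reproducible motifs, repeat failures in lysate, and classify whatever remains as unresolved.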